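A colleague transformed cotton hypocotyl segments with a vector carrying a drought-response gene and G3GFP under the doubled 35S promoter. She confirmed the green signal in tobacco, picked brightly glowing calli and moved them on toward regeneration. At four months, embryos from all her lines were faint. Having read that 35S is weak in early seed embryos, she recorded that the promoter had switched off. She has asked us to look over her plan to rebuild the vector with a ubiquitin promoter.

The rebuild keeps the likeliest culprit, G3GFP. This variant pales as cotton callus forms embryos, whereas sfGFP and Clover remain bright in an otherwise identical construct. Doubled 35S can thus work strongly in four-month somatic embryos, whatever it does in early zygotic ones. Her tobacco and callus checks could not reveal the difference, because all three proteins shine there.

She should keep her lines and test them by PCR and western blot before calling them silenced. For new transformations, she should retain the promoter and substitute sfGFP.

The evidence for this ranking is qualitative and limited to one cultivar, so a direct check is worthwhile. She can regenerate several independent lines of each variant together and image callus, stage-matched embryos and young organs at fixed settings. After subtracting empty-vector background, she should divide G3GFP brightness by sfGFP brightness. A ratio that falls after differentiation across lines implicates the protein. If both fade, the promoter or tissue deserves attention. Later, she should confirm that the signal is inherited with the transgene.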